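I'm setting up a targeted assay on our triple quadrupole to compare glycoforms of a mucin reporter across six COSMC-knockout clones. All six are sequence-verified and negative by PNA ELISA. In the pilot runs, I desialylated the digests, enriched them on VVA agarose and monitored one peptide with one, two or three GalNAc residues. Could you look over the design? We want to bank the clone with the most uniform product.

Add core 1 transitions before ranking anything. Losing the chaperone COSMC leaves the synthase gene intact, and PNA-negative clones may still make a little Gal-GalNAc. Your instrument records only what you list, so the present assay cannot reveal it.

1. Replace VVA, which favors Tn, with Jacalin or tag purification.

2. Target every combination of HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da), up to full occupancy. Each galactose raises the precursor m/z by 162.0528 divided by the charge.

3. Monitor the m/z 366.1 product and a peptide-specific fragment for each added precursor. Keep the desialylation.

4. Confirm positives at high resolution with electron-transfer fragmentation, since your transitions may not distinguish core 1 plus Tn from galactosylated core 3.

5. Compare clones using all the glycoforms, remembering that response differences make peak-area fractions rough.

Some labs see this residual glycan and others do not, so test each clone. If the banked line has to be free of core 1, make a knockout of the synthase, C1GALT1, and check its reporter with the expanded assay.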